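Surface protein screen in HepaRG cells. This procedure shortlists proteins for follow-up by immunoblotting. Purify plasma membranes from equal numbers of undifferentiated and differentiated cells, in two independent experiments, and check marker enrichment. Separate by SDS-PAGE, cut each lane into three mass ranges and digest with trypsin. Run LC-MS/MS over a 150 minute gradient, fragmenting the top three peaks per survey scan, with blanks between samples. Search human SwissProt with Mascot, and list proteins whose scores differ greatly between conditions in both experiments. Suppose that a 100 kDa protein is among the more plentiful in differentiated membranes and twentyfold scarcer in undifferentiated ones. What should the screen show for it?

The protein should score much higher in differentiated membranes in both experiments. A plentiful 100 kDa protein yields dozens of tryptic peptides, many intense enough to be chosen for fragmentation. At one twentieth of that level, fewer will rank among the top three peaks, and their spectra will be poorer.

Mascot scores measure confidence in identification and track abundance only loosely, which could undo this reading if chance sampling rivalled the real difference or if peptide coverage were saturated in both samples. Chance sampling matters mainly for small changes and for proteins identified from one or two peptides, whereas this is a large change supported by many. Saturation after a twentyfold drop is unlikely in a complex mixture split into just three gel fractions. Protein length and peptide properties are the same in both conditions, and the blanks guard against carryover.

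The expected reading holds. The protein will score high in differentiated samples and low or undetected in undifferentiated ones, placing it on the shortlist, with immunoblotting left to estimate the fold change.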